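A protein chemist naturally assumes that an antibody gripping one end of a molecule won't bias measurements at the other. Yet antibody-purified protein can carry more complete sugar coverage, even at distant sites, than the population it came from, possibly because molecules missing sugars fold badly and escape capture.

Something similar happens when you clean short DNA strands on magnetic beads. At around 40% isopropanol, most strands under 40 nucleotides are poured away, and your mixture emerges enriched in long ones. Both procedures choose among the very things you meant to describe. Now try a question about sample size.

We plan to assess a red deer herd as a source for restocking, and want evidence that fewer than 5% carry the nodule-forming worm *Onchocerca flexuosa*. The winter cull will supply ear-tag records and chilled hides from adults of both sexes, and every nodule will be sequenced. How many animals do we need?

Before calculating, ask what gets captured. The hide is our antibody or bead, and the carcass is what we pour away. Skinning carries off *O. jakutensis* nodules but leaves most *O. flexuosa* in the back-muscle fascia, so we could pass a widely infected herd.

With no positives, the upper 95% prevalence limit is about 3/(n × s), where s is the chance of detecting an infected animal. Perfect detection would require about sixty deer. On hides, s is unknown and may be near zero, so no number supports a limit.

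First, then, arrange access before trimming. Choose deer regardless of visible nodules, and search each hide and its carcass, shoulder blades to sacrum, plus thighs. Treat sixty such animals as a minimum, since detection will still be imperfect.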